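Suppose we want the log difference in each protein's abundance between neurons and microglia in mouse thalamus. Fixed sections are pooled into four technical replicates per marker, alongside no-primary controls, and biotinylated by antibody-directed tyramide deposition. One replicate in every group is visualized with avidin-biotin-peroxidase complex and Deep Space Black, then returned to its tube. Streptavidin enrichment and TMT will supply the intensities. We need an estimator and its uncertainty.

Write a protein's log intensity as y = μ + δx + ε. Here μ is its group mean, x is 1 for stained tissue and 0 otherwise, δ is any staining effect, and ε is noise with standard deviation s.

With every replicate included, each group average contains δ/4. A shared staining effect therefore cancels when we subtract the averages. When δ is negligible, the 95% interval for that difference has half-width t × s × √(2/n), with 2n − 2 degrees of freedom. This is 1.73s for four replicates and 2.27s for three. Precautionary exclusion thus widens the interval by about 30%.

Keeping δ small relies on harsh extraction, which probably strips avidin from the covalent biotin. Sonicate every replicate, stained ones included, in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate. Heat for 60 minutes at 99 °C, capture at 2% SDS, and tag each digest separately.

Small protein-specific effects have not been ruled out. Estimate δ from stained-minus-unstained log intensities within groups, and compare it with differences among unstained replicates. Keep all four when these agree and samples cluster by cell type. Otherwise, fit δ explicitly or omit the stained samples. The interval describes technical variation only.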